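An error bar describes only those influences that were allowed to vary. Consider the classification of plankton as photosynthesisers or feeders from RNA in seawater. Sequences are assigned to species through a reference library, and changing libraries can reverse the verdict, probably because each captures different transcripts. Resampling the sequences misses this entirely, since every resample consults the same library. Any fixed tool can hide uncertainty in this way.

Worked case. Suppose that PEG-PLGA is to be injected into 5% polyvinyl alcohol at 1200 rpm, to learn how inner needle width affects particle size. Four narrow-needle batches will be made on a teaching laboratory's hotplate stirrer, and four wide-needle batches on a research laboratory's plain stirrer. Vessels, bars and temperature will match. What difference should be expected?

Each group of batches depends on one stirrer, as the resamples depend on one library. A wider needle should enlarge particles slightly, but the observed difference will also contain a stirrer offset of unknown sign. The needle could appear powerful, irrelevant or even to act backwards.

Although the evidence is limited, stirrer models at the same nominal speed can yield diameters differing by about a third. Motor behaviour and plate design are possible reasons. Equal settings, small scatter and speed-scaling arguments are all insufficient grounds for omitting this factor.

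Both needles should therefore be tested on one stirrer. If the batches have already been made, repeat at least one needle condition on the other machine, and until then report the sizes with a statement that needle and stirrer both changed.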